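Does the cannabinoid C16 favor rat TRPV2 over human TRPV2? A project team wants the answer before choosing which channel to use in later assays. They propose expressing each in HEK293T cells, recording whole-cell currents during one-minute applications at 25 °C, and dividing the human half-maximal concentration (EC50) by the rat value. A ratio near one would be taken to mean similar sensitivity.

**1. Why could this ratio mislead?**

Rat TRPV2 in HEK293T cells responds weakly to C16 until preheated, and afterward its much larger currents keep building for minutes at 25 °C. One-minute readings underestimate them, so the ratio could confuse speed with sensitivity.

**2. How should the rat value be obtained?**

Heat once without agonist to about 60 °C, then record at 42 °C. Confirm plateaus at 10, 30, 60 and 100 µM, subtract the warm baseline, and fit the Hill equation for an apparent EC50.

**3. What does the human channel need first?**

Test whether preheating enlarges its response. Then follow 10 and 100 µM for two to three minutes each at 25 °C, with a vehicle control. If currents are tiny or unfinished, try 42 °C. A fair ratio ultimately requires matching temperature, voltage and heating history.

A student asks, "Can we be certain heating will do the job for the human one too?"

No, its success with rat TRPV2 doesn't guarantee that. Calculate the ratio if both channels plateau under matched conditions and both curves approach a maximum. Otherwise, check delivery and compare fixed-time responses, leaving the ratio out.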